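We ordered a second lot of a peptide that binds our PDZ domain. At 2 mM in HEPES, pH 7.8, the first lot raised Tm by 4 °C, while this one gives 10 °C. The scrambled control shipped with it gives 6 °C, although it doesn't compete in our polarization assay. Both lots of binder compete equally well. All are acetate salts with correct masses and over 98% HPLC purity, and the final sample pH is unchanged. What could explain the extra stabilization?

My best bet is an inorganic contaminant shared by the two new peptides. The scramble's 6 °C plus the original binder's 4 °C accounts for your 10 °C, and equal competition says the binder itself is unchanged. HPLC purity and peptide mass miss most salts and metals, and at 2 mM peptide, even 1 mol% of contaminant is 20 µM.

I'd consider these causes:

1. A metal such as zinc, nickel or calcium could bind the folded domain outside the peptide groove, where surface histidines or carboxylates can be enough to hold it. Chelation would remove the extra shift, and including EDTA or treating the stocks with Chelex would fix it.
2. Residual phosphate, sulfate or excess acetate from purification and salt exchange could stabilize the domain. That effect would survive EDTA but disappear on desalting.
3. The scramble could bind weakly at 2 mM, if your competition assay stopped well below that. This is less likely because it doesn't explain the difference between binder lots.

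For the quickest test, melt protein alone and with each of the three peptides, with and without 2 mM EDTA adjusted to pH 7.8. Include the old binder plus the scramble, which should give about 10 °C if the extra effect is transferable. If EDTA brings the new binder to 4 °C and the scramble to zero, you have a metal.

In that case, treat the peptides, protein and buffer separately with Chelex, since any of them can carry metal. Equilibrate the alkaline resin in assay buffer first, then mix gently for an hour at about 50 mg per mL. Remove it, recheck pH and concentrations, and remeasure the shifts beside untreated samples.

If EDTA does nothing, compare the stocks' conductivities and desalt a little of each new peptide on C18, using dilute acetic acid and acetonitrile. Keep the flow-through, since short polar peptides may not stick. Lyophilize, redissolve, and recheck concentration and pH before melting. Should the shift persist, ask the supplier what changed between lots, and request repurification with counterion and elemental analysis.

For now, treat 4 °C as the best estimate of the binding shift, and use polarization or ITC for affinity.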